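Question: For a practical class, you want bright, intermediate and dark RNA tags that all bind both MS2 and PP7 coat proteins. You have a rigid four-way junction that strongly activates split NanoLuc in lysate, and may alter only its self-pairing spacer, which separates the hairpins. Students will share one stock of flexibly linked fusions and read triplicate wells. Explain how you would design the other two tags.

Model answer: The only available adjustment lengthens a double helix between two binding sites. Like a screw being withdrawn, the far site revolves as it recedes. Any activity that needs contact between the sites is then liable to fall and rise again with length.

It would be natural to assign a modest insertion to the intermediate tag and a large one to the dark tag. But the modest one probably turns the luciferase fragments away from each other, and the large one brings them round again. The class could get the two results backwards.

I would therefore add about 8 nucleotides for the dark tag and about 18 for the intermediate one. Since the spacer pairs with itself, these amount to only four and nine helical steps of 33 degrees, which in this junction act roughly as half a revolution and a whole one. Being out of phase can remove the signal altogether, even with flexible fusions. Being further away but in phase removes only part of it.

The angles are estimates, so before the class I would screen additions from 0 to 22 nucleotides in steps of two, at equal RNA concentrations, and express each as fold change over reporter alone. I would take the dark tag from the trough, after confirming that it folds and binds both proteins, and the intermediate tag from the rebound.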